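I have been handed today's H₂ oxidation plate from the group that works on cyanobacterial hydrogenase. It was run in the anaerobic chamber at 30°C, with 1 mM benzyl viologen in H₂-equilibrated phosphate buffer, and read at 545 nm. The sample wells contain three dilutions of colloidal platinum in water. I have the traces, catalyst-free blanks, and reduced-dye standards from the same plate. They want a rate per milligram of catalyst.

My first thought is whether the samples needed more preparation. When this assay is run on cleared cell extract, hydrogenase can underperform and stall despite anoxic handling. In that case I would desalt anaerobically and add 2.5 mM reduced glutathione, which probably removes small inhibitors and helps the enzyme reactivate.

These wells contain platinum, however. There is no lysate to clean up and no enzyme to reactivate, and a thiol would be likely to poison the metal surface. I can use the measurements as they stand.

I will subtract the catalyst-free blank and fit the early straight portion of each trace, keeping within the range of the standards. Each H₂ reduces two viologen molecules, so I will multiply the slope per minute by the well volume in mL and divide by (2 × absorbance per mM × mg platinum). That gives µmol H₂/min/mg. After the usual check that the slope scales with the amount of catalyst, I will send the rate along with the temperature, pH, and gas composition.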